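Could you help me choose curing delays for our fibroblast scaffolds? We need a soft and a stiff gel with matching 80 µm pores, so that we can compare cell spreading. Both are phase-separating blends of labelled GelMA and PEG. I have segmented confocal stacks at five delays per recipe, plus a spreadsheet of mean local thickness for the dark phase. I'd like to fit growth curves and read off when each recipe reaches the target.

Check what is inside the pores before fitting. As these blends coarsen, GelMA droplets can become stranded in them. Local thickness fits spheres around those droplets, so it reads low even with a flawless mask. If only one recipe does this, you would let it separate too long, and your supposedly matched scaffolds would differ in pore size as well as stiffness.

1. Scroll through both series, starting with the longest delays.
2. Run 3D connected-component labelling on the GelMA. Working in single slices would mistake struts for droplets. Judge pieces touching the stack edge by eye.
3. Copy each mask, switch confirmed enclosed islands to pore, and note their volume fraction.
4. Recalculate mean local thickness in micrometres and overlay the old and new curves. A lag that vanishes came from droplets.
5. Since this correction has little experimental backing, compare it with manual wall-to-wall diameters. Include droplet-free stacks to learn the offset between methods.

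Then interpolate your delays from the corrected curves, provided the stacks are comfortably deeper than 80 µm. Otherwise, image deeper first.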